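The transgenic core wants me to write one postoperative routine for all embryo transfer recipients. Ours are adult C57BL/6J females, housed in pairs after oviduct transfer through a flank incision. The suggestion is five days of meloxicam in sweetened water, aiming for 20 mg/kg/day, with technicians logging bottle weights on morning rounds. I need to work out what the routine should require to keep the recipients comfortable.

The natural move is to approve it once intake matches the target. But healthy females of this strain get gut inflammation from that course. Despite fluids, around a quarter lose 10–20% of their weight and about one in ten reach humane endpoints. I have no assurance that recipients would do better. Plasma levels also slip under the estimated therapeutic range by evening, though I can't say that pain returns then.

I should pilot carprofen, weighing daily and sampling a few females at lights-on and lights-off after day one. Low evening levels or marked weight loss would mean changing it. Its levels are steadier, but better relief is unproven, so I need pain scores, rescue analgesia and gut histology, plus our veterinarian's view on pregnancy.

Why would a full daily dose of meloxicam leave an evening gap? Probably because it clears quickly, with a half-life near 2.3 hours after injection, while mice drink somewhat over half their dose at night.

I'll drop the meloxicam water, won't substitute repeated injections, and will propose the carprofen pilot.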